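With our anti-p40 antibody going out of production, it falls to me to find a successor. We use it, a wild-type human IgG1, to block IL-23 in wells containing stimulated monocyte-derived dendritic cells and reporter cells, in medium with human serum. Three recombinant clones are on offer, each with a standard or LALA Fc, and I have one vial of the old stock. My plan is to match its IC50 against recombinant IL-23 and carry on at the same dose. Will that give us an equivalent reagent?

A match on recombinant cytokine would establish only that the replacement neutralizes IL-23 in solution. Our dendritic cells bear Fcγ receptors, so I need to think about the other end of the antibody too.

Against IL-23 from CD64-positive THP-1 cells, wild-type anti-p19 is about 5 to 20 times more potent than LALA in co-culture, while the two are indistinguishable when premixed. Binding to Fcγ receptors gives that advantage, perhaps by trapping cytokine at the secreting cell. I have a different subunit and cells with a different mix of receptors, so I could find a large gap or none.

1. I'll request both Fc versions of each clone. Comparing one clone's wild type with another's LALA would confuse Fc effects with differences in antigen binding.
2. I'll stimulate dendritic cells as usual, collect conditioned medium and establish when the antibody-free co-culture signal peaks.
3. I'll titrate each pair in dendritic cell-reporter co-culture and read at that peak. Our human serum stays in, since its IgG might compete for the receptors and erase any advantage.
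4. I'll premix the same dilutions with the conditioned medium and test them on the same reporter line, starting with a read at about 5 hours.
5. Partners will share a plate, along with an isotype control, antibody-free wells and the old antibody as a benchmark.
6. I'll make every series wide enough to show both plateaus. I can't count on either version staying near its soluble IC50, and a truncated curve would spoil the comparison.
7. For each clone and assay, I'll divide the LALA IC50 by the wild-type IC50, then repeat with other donors.

If the ratios stay near one, I'll choose by the soluble assay. If they depart from one only in co-culture, I'll rank the products there, in the exact Fc format we would buy, and take our new dose from the winner's co-culture curve.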